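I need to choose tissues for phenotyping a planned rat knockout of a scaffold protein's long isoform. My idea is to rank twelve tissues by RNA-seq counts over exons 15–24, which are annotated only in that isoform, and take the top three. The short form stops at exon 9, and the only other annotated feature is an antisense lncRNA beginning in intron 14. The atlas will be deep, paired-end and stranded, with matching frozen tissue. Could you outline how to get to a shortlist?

The antisense start in intron 14 stands out, because every exon you plan to count lies after it. In mouse heart, Trdn produces a sense RNA from beside such a promoter, and it supplies distal exon reads while the long protein is undetectable. Whether other genes do this is open, but if yours does, you could shortlist tissues that lack your protein.

Before ranking, confirm the short form's end and locate the promoter with open chromatin, H3K4me3 and H3K27ac data. In each tissue's sense reads, look there for a new first exon that splices into later exons and receives no splices from earlier ones.

Where it appears, treat the distal counts as shared and run a western on the frozen tissue. Then try RT-qPCR from exon 14 to exon 15, bridging the promoter. That design excludes the internal RNA, but validate it by comparing a tissue that makes the long protein with one that has the internal RNA without it.

Rank well-covered tissues with no internal RNA as you planned. Admit the others to the shortlist only with support from the blot and a validated bridging assay.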